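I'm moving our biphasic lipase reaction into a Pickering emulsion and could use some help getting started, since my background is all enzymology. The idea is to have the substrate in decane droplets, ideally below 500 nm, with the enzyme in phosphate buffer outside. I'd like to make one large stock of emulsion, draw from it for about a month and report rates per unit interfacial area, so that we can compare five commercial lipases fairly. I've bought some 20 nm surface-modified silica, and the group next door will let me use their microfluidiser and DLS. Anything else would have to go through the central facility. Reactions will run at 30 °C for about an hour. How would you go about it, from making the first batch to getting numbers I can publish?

I'd make fresh emulsion daily until you've shown a stock keeps, because decane droplets can ripen and substrate can hydrolyse. A steady DLS average won't establish that, since it can stay flat while droplets coarsen and lose area.

- Start with 5% decane containing substrate and 2 to 3% silica. Premix, then microfluidise for five cooled passes near 1,000 bar. Add silica if droplets are too large.
- Test a trial stock fresh and weekly, ideally by analytical centrifugation, which separates droplets by size. Growth, broadening, a second population or clearly rising DLS polydispersity means staying with fresh batches.
- Calculate area as six times oil volume divided by Sauter diameter. Ask the facility for laser diffraction or cryo-electron microscopy to get that diameter. Report area as nominal, since silica covers some.
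- Run all five lipases together on three independent batches, with enzyme-free blanks, sizing before and after.
- Measure initial rates below 10% conversion, where rate scales with enzyme, and normalise to lipase content, since commercial powders contain fillers.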